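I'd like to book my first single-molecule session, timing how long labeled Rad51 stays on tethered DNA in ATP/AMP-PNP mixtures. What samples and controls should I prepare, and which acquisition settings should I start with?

Use the first session to measure the ATP-only and AMP-PNP-only extremes, one 1:1 mixture, and photobleaching. Assuming human Rad51 and TIRF, I'd prepare the following:

1. Make biotin-PEG chambers with sparse, streptavidin-tethered DNA, such as a duplex with a 60-nucleotide single-stranded tail and a second color for locating it.
2. Bring labeled Rad51, checked for DNA binding, and unlabeled protein. Start with 10 nM labeled plus 200 nM unlabeled, since filaments need to nucleate, and adjust toward single labels per spot.
3. Use 25 mM HEPES pH 7.5, 50 to 100 mM KCl, 3 mM MgCl2, 0.1 mg/mL BSA, Trolox and PCA/PCD. Keep total nucleotide at 1 mM, from neutralized stocks.
4. Include no-DNA and no-nucleotide controls, plus ATP with calcium replacing magnesium, which stabilizes filaments and gives a bleaching reference.

Load for five minutes, start recording, then wash out free protein with the same nucleotide mixture. Begin with 100 ms exposures every two seconds for 15 minutes, at the lowest power that shows single dyes, with focus lock and constant temperature. For AMP-PNP, try one frame every 10 to 20 seconds for longer.

Repeat one condition at a fivefold longer interval. If the lifetime grows, bleaching is limiting it. Aim for a few hundred molecules per condition, and include those still bound at the end as censored observations.

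Long dwells in the mixture may be shorter than in AMP-PNP alone, for example if bound Rad51 can swap analog for ATP. To see whether the ratio matters, extend to three mixtures in later sessions, fitting the slow lifetime and its fraction separately for each.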